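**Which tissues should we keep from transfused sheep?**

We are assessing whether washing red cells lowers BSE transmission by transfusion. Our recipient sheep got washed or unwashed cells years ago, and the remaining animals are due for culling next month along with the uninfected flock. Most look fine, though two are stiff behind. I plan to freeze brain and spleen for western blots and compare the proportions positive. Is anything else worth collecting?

**Best answer:** Fix cervical, thoracic and lumbar cord from every sheep, healthy or otherwise, for prion protein immunohistochemistry. In mice, intravenous blood exposure can leave deposits only there, or cause transmissible disease with no detectable abnormal protein. If washing favours those forms, blots will flatter it.

Compare your groups using blot positives first, then including specific deposits, then including unexplained neurological signs or lesions as suspected cases. Examine those stiff sheep for other causes. I can't say that sheep behave like mice, so check by reading sections blind alongside age-matched uninfected animals.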